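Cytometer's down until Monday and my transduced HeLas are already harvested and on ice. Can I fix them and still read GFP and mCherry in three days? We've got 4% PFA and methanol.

Yes, both will read fine after three days if you use the PFA. Skip the methanol, which denatures fluorescent proteins and can wipe out the signal.

Fix them now, while they're still healthy. Spin at 300 to 400 g for five minutes and wash once in PBS to remove serum. Resuspend thoroughly at up to about a million cells in 250 µL of PBS, then add 250 µL of 4% PFA while flicking the tube, giving 2% final. Get them into a single-cell suspension first, because HeLas clump and fixed clumps won't come apart. Leave them for 15 to 20 minutes at room temperature in the dark, or follow your lab's approved inactivation conditions if these are going to a cytometer outside containment.

Wash twice in PBS, spinning at 600 to 800 g since fixed cells are easier to lose. Store them in 300 to 500 µL of PBS with 1% BSA or 2% serum and 2 mM EDTA, capped and wrapped in foil at 4°C. Don't freeze them or leave them in fixative, as prolonged exposure dims the signal and raises autofluorescence. Glance at the bottle too, because some 4% solutions are formalin stabilized with methanol. That will usually do for bright cells, but methanol-free is better.

Fix your untransduced and single-color controls the same way so the gates and compensation match. If you want a viability stain, use a fixable amine-reactive dye in protein-free PBS before the PFA, since PI and DAPI won't report viability afterward. Without one, scatter gating is adequate for a healthy culture. If you have spare cells that are still sterile, replate some before fixing as a backup.

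On Monday, filter through a 35 to 40 micron mesh and reset your scatter gates on the fixed controls. Expect somewhat lower brightness. Percent positive should hold for well-separated populations, but very dim cells may be undercounted, so don't compare intensities directly with earlier live runs.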